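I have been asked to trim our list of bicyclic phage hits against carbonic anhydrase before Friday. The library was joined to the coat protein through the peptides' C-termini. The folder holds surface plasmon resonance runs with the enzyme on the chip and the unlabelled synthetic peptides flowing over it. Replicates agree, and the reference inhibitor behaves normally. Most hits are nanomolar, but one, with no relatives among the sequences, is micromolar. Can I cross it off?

A binding curve describes exactly the molecule that was put into the instrument. Had these peptides carried fluorescein at just one end, I would hesitate, since a dye can make a tight binder look feeble even at the end that once held the phage. I would then want the opposite label position or a dye-free measurement. But these runs already used unlabelled peptides, so there is no dye to blame and nothing to gain from ordering conjugates. Avidity lets some poor binders survive panning. I will rank the values as they stand and cross this one off.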